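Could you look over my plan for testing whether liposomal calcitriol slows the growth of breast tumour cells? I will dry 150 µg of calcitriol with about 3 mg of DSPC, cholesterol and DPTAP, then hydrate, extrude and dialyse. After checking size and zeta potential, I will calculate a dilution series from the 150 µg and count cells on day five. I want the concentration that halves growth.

Replace the DSPC with DOPC. Your recipe keeps only about 2% of its calcitriol through extrusion and dialysis, even when size and charge look fine, so every concentration on your curve would be overstated roughly fiftyfold. DOPC keeps about 60% and barely changes size or zeta potential.

That still leaves a sizeable loss, so assay each dialysed batch by reversed-phase chromatography at 252 nm. Include free calcitriol, plus empty liposomes at matching lipid levels to reveal any growth inhibition by the carrier. Make the DOPC batch and build your dilution series from its assayed concentration.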